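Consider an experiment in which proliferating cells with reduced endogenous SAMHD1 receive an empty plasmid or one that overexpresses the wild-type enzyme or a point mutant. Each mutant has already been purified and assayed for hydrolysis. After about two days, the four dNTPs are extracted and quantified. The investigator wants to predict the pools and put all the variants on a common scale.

A pool settles where synthesis equals consumption plus hydrolysis. Call its level E with empty plasmid, W with wild type and M with a mutant.

Predicting M = E requires that the mutant add no hydrolysis inside the cell. That follows for a broken catalytic site, as in D207N. It does not follow for weakened activation, as in D137A, even when the purified protein appears dead. High concentration, cellular GTP or residual native subunits might compensate, although these explanations are untested. Partial activity gives W < M < E, so D207N at matched expression is the appropriate null.

Wild type lowers the pool by E − W, and the mutant lowers it by E − M. Dividing gives the retained depletion for each dNTP:

R = (E − M) / (E − W).

Thus D207N should approach zero, while D137A should lie between zero and one. Because synthesis and consumption also set each term, R is not a fraction of catalytic rate.

Experience varies between laboratories. Test these predictions with independent transfections and a second assay.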